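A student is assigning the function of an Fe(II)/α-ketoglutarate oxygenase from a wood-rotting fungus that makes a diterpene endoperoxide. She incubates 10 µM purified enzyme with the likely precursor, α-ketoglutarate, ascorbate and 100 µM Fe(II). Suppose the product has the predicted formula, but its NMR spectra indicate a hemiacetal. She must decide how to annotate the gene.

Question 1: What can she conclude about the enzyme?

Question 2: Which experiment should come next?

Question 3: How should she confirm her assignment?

Answer 1: Annotating it as a hemiacetal-forming enzyme could credit the protein with chemistry done by the assay mixture. Excess Fe(II), kept reduced by ascorbate, can cleave an endoperoxide and rearrange it without altering its formula. The function remains open.

Answer 2: She should assay with no added iron, using enzyme purified without chelators so that its bound metal supports turnover. The original recipe becomes a side-by-side comparison. After an acid-free quench, she should compare retention times at the product mass. If a different peak gives way to the hemiacetal when iron is supplied, the hemiacetal is a suspected artifact. Identical products would mean supplementation is acceptable. If the unsupplemented enzyme does nothing, she can titrate in up to about one equivalent of iron.

Answer 3: She should isolate the unsupplemented product for NMR and look for a 2.016 Da gain on Pd/C hydrogenolysis, remembering that some peroxides give messy mixtures. Free iron's role is inferred from little direct evidence, so she should also test whether Fe(II) and ascorbate generate the hemiacetal from that product without enzyme.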